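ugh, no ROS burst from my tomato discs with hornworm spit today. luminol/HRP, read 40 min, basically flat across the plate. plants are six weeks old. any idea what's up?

My first suspect is the spit suppressing the readout, since gut contents can consume peroxide and interfere with luminol. But if the plate included a flg22 control and that was flat too, suspect the reagents or discs first.

Check before cutting more leaves. Add about 10 µM H2O2 to assay mix with and without your usual spit dose, and read immediately. No light in either means bad reagents or reader settings, so remake the HRP and luminol and check that no emission filter is selected. Light only without spit means quenching. Dilution weakens the elicitor too, so try removing small quenchers by dialyzing overnight against cold water (3.5 kDa cutoff). Use what stays inside at about 1:100 and read for several hours. This may not work for hornworm and can lose small elicitors, so repeat the peroxide check and confirm that discs respond.

If the chemistry works, the discs may be unresponsive. Six weeks is usually fine, but take the youngest fully expanded leaflets, float 4 mm discs on water overnight, and replace the water gently just before reading. Use about 100 µM luminol and 20 µg/mL HRP, include 100 nM flg22, and start reading at once.

If flg22 works at full strength even with spit present, your spit is probably just a weak elicitor. Tomato responds poorly to the fatty acid conjugates in hornworm secretions. Try a fresh batch from larvae fed on tomato and swap luminol for the more sensitive L-012. Failing that, use DAB staining to compare wounded leaves given spit or water.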